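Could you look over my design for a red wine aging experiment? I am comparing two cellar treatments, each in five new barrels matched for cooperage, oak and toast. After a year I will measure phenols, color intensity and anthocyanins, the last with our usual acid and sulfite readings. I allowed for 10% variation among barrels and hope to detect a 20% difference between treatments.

Your allowance is generous for phenols and color intensity, whose between-barrel coefficients of variation (CVs) are around 3%. For your anthocyanin assay, it could be three to five times too small. Subtracting sulfite-resistant color from total pigment color leaves little after extensive polymerization, so modest shifts in either reading become large relative changes, even in matched barrels.

For 80% power at 5% significance, each treatment needs approximately n = 2 × (2.8 × CV/d)² barrels. With d = 20, a CV of 10% suggests about four, but 37% calls for 54. Repeating the assay will not close that gap.

Hold off on buying barrels, though. Find a similar wine that has spent a year in new oak, and measure each barrel by both your assay and HPLC or the pH-differential assay. Those alternatives can yield CVs of 3–10%. Support for that range is limited, and nobody knows whether the assay itself explains it, which is why you need shared samples.

Then put your chosen assay's CV into the formula. If the count is still unaffordable, accept less anthocyanin precision or, if it answers your question, make color intensity primary.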